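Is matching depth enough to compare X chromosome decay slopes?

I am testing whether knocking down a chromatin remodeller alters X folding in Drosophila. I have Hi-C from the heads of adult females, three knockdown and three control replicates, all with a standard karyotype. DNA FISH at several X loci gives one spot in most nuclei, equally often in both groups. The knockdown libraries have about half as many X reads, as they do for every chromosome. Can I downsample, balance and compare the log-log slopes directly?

Yes, that is the right comparison for these samples.

Depth matching falls short in flies when one group has a paired chromosome and the other has a lone one, as when a female X is compared with a male X. Modelling suggests that a fibre deprived of its homolog refolds and shows slower contact decay, so pairing then needs a control of its own.

Your animals are all females with two X chromosomes, and the single FISH spots indicate that those copies are similarly paired in both groups. The genome-wide drop in reads is a matter of library size. You have no loss of pairing to model.

Thin the raw cis counts to the same coverage and balance each chromosome, leaving out the first two diagonals. Regress log median contact on log separation over the straight portion, for which 50–375 kb is a sensible first choice at 25 kb resolution. If the difference between groups exceeds replicate scatter and survives another normalization, report it as an effect of the knockdown. The autosomes will tell you whether it is specific to the X.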